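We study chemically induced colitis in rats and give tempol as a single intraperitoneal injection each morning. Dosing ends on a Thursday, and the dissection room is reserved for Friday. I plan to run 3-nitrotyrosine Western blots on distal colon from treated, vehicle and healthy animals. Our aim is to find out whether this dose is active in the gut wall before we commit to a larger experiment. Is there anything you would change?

Friday's tissue alone could mislead you. In inflamed mouse skin, tempol reduces 3-nitrotyrosine within 30 minutes, but the reduction is gone by 24 hours despite improved pathology. Whether rat colon behaves similarly needs checking.

Run a pilot with collections about 30 minutes after injection, a few hours afterward, and just before the next dose would be due. Include matched vehicle rats each time and freeze the colon immediately. Confirm that colitis raises the signal, then adopt the interval with the clearest suppression. Do not reject the dose because a day-later blot is unchanged.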